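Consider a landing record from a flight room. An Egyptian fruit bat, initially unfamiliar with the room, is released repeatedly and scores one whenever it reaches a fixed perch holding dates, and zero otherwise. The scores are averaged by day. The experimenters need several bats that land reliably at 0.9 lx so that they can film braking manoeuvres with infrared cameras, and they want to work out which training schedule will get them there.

A success depends on both knowing where to go and completing the landing. As a rough model, let K be the probability that the bat knows the location, S its success rate when it does, and G its success rate when it does not. Then:

Expected success = K × S + (1 − K) × G.

In dim light, S is around 0.8 and G is low, so good scores require K to be near one. Training at the filming level assumes that light sufficient for a high S will also make K grow. In this species it may not, probably because layouts are learned by sight, which outranges sonar. Adding bats does nothing to K. The schedule must therefore raise K in the light and then confirm S in dim light.

First, give the bat something stable to learn. Anchor the perch, mark its position exactly, and allow free flight at about 28 lx until the food is found. Spread inaccessible dates elsewhere so that smell cannot inflate G.

Second, establish that K is high. Continue in the light from varied release sites, with three minutes of rest after landings, until the bat scores 80% on two consecutive days.

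Third, since K belongs to that layout, alter only the illumination. Retrain at 0.9 lx for as long as the individual needs to regain the criterion, and film only afterwards. Transfer may be slower after little lit practice. More of it, or dimming by degrees, is a plausible but untested fallback.

Fourth, dim light increases circling, so counting only first approaches would understate S. Include repeated approaches and keep a separate count of direct landings.

Fifth, a high score cannot separate memory from sensing. Displace the perch about 15 cm, at most once daily in mid-session, and watch whether flights or clicks head for the original site.

The supporting evidence is slight, so compare this reasoning with your own learning curves. It may not apply to less visual species, does not suit questions about learning without vision, and does not make 0.9 lx equivalent to blindness.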